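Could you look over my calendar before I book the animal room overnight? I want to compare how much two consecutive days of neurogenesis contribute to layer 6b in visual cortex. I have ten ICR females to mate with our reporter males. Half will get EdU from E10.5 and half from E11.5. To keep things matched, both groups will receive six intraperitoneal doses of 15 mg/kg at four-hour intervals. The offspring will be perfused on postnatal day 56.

Change the E11.5 group to four doses at six-hour intervals, still at 15 mg/kg each. Matching the schedules looks tidy, but the two ages do not appear equally tolerant. Six doses starting at E10.5 should leave you a little over half the pups. Starting at E11.5, they will probably leave almost nothing to perfuse, because pups are stillborn or deserted.

With noon on the day of the plug as E0.5, book the later group for 12:00, 18:00, 00:00, and 06:00. Keep the earlier group as planned and allow for its losses.

Send a couple of dams through first and see whether they rear their young, as the lighter course has no measured survival rate. If they do poorly, cut the number of injections and spread them further. Add single-injection controls for newborn histology, where the four doses should raise labeled subplate density about fivefold.

On day 56, calculate (EdU-positive, NeuN-positive cells)/(all NeuN-positive cells) in layer 6b at several front-to-back positions. Even if your two fractions total about 100%, that does not demonstrate saturation, because progenitors pass label to their daughters and the cohorts can overlap.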